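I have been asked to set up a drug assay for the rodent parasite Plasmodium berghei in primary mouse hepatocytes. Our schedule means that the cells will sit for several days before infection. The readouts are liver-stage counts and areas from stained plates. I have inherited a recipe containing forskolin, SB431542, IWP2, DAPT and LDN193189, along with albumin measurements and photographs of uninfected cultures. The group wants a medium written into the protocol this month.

Everything I have been given describes the host, while my assay measures the parasite. That gap matters for P. falciparum in human hepatocytes, where this recipe maintains differentiation yet supports schizont number and size poorly. IWP2, SB431542 and DAPT each help there alone, so even pooling helpful compounds is no guarantee. That evidence is limited and may not transfer to mice or P. berghei. I can borrow the way of choosing, but must find the answer myself.

First, I will take serum-free Williams' E with B27 as a provisional base and confirm that cells of the intended age still become infected.

Second, I will make parasite area my main endpoint and give each additive its own wells. My starting doses will be 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT, with matched solvent throughout.

Third, I will begin dosing the day after plating, renew it daily and restore it after inoculation, since a benefit may depend on continued exposure.

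Fourth comes the comparison that decides the protocol. The inherited recipe, and any blend I devise, must outperform both the base and its strongest single component, using the same hepatocyte isolation and sporozoite batch. A blend that only beats the base could still be worse than one compound.

Fifth, I will image at about two days, because this species develops much faster than P. falciparum. I will keep counts, HSP70 area, DNA signal and MSP1 separate, adding a slightly later plate for maturation. Host nuclei will reveal cell loss. I will aim for about 100 parasites per well and compare medians over at least three independent experiments.

Finally, if IWP2 helps, I will see whether the Wnt activator CHIR99021, at 3 µM, shifts size the opposite way. That would support a role for Wnt without excluding direct drug effects on the parasite.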